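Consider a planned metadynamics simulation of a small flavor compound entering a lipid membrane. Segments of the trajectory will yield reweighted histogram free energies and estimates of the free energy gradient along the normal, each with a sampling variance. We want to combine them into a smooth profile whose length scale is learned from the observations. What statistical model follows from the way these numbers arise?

A hasty fit would equate sampling variance with all the scatter around the curve. In one-dimensional nonaarginine–bilayer umbrella sampling, with the model below, fixing noise that way collapses the length scale and increases error about sixfold, probably because model mismatch is omitted. For metadynamics, this warrants a check.

Histograms measure free energy F up to a segment constant b, while gradients measure its slope:

yf = F(x) + b + εf, and yd = F′(x) + εd.

Assume independent Gaussian residuals with unknown variances σf² and σd², and a squared exponential Gaussian process for F with joint covariance K. Covariances then add, giving C = K + blockdiag(σf²I, σd²I).

Integrating out the constants under flat priors gives P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks histogram segments and is zero for gradients. Each omitted observation has residual (Py)ᵢ/Pᵢᵢ and variance 1/Pᵢᵢ, so the log predictive score is ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], up to a constant.

Add broad log priors, sample both noises with the length scale and amplitude, and average the profiles. Refit with only the noise fixed, and compare both fits with a well-sampled weighted histogram profile. Keep fixed noise only if they agree without collapsing.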